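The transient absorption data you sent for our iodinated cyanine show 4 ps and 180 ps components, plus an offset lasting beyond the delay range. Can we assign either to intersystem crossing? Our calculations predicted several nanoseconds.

Neither can be assigned from the time constants alone. My best bet is that 4 ps is solvent or vibrational relaxation and 180 ps is the overall S1 decay. The offset could be triplet, but in a cyanine it could easily be a photoisomer.

That would be consistent with the calculations, because the S1 decay rate sums all competing channels. For example, a 180 ps lifetime with a 4 ns crossing time gives a triplet yield of 4.5%, and that triplet would still rise in 180 ps.

I'd check these in order:

- Follow the stimulated emission. A shift at 4 ps followed by loss at 180 ps supports this picture, and a fluorescence lifetime would confirm it.
- Compare the residual bleach with its initial size, where overlapping absorption is weakest. A few percent fits the prediction, while much more implies faster crossing or another product.
- Run nanosecond flash photolysis in aerated and degassed solution. Oxygen should shorten a triplet's lifetime and leave an isomer's largely unchanged.
- If that isn't available, repeat in a more viscous solvent, which suppresses isomerization, and compare with the uniodinated dye.

Once you have a triplet yield, divide the S1 lifetime by it to get the crossing time to compare with theory. A singlet oxygen yield would provide a lower bound on that triplet yield.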